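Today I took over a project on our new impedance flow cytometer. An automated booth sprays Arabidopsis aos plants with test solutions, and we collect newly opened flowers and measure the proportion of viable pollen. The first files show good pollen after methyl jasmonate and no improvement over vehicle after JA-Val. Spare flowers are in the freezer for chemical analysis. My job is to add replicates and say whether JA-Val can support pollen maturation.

Counting pollen more precisely does not change how the compound gets in. It must still reach anthers while the buds are closed. JA-Ile, the established hormone, hardly restores fertility when sprayed, and free jasmonic acid does so poorly, although methyl jasmonate is dependable. More replicates could just give me a very precise false negative.

My first booth run will therefore compare 500 µM JA-Ile, 440 µM methyl jasmonate and 0.1% Tween-20, daily for two weeks on at least six plants each. I will house the methyl jasmonate plants apart because of the vapor, and score seed set as well as pollen.

I expect JA-Ile to fail. If so, the JA-Val files are inconclusive. The frozen flowers cannot settle matters, because a flower can contain a conjugate or its metabolites without its anthers receiving any in time.

Poor access is only the likely explanation, so I will have to check whether pipetting into buds helps. When JA-Ile works repeatedly, JA-Val gets the identical treatment beside all three controls. Any rescue then needs checking in aos gh3.10 jar1, since plain aos can rebuild JA-Ile from released jasmonic acid.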